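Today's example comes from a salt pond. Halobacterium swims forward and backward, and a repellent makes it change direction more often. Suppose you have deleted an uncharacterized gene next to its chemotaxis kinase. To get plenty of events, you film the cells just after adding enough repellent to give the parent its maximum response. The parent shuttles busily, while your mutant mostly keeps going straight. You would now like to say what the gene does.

You will want to call it an activator, but rare switching can also mean too much signal. In Myxococcus, losing an inhibitor raises reversals under weak stimulation yet nearly abolishes them under strong stimulation, probably through over-signaling. Whether your archaeon does this needs testing. Titrate the repellent from zero through the parent's plateau, with a kinase null alongside, and look for a mutant curve that starts above the parent's and falls below it. Then weaken the pathway, removing a nonessential amplifier if there is one. Excess signal predicts that reversals return, whereas insufficient signal predicts no rescue.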